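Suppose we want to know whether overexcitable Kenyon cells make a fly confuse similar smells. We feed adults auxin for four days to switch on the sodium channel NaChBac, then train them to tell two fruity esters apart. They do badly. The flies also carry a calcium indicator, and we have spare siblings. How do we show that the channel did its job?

Most of you would image the terminals, see solid responses and move on. Yet by day four, calcium in axons and dendrites can look normal in cells that barely fire. Our confused flies might have silenced neurons.

So record from somata in living flies on the training day. Hold near −60 mV, deliver increasing one-second currents, and plot narrow spikes against current, ignoring plateaus. Fewer spikes than in auxin-fed controls lacking the channel means suppression. Without electrodes, average odour responses over every cell body, responsive or otherwise, because the deficit remains visible there.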